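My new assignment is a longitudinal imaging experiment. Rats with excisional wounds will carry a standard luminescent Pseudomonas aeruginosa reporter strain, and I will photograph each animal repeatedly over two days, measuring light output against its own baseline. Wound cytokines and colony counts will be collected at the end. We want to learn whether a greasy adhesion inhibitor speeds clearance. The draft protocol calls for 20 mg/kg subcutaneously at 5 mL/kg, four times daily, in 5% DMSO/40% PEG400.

Any measure of bacterial burden reflects everything in the syringe, including the solvent. PEG400 stops P. aeruginosa growing at around 35%, and DMSO slows it at 5%. The drafted blend can lower counts and inflammation even when injected away from the infection. A camera will register that loss of bacteria just as plates would.

Baseline images will not protect me, since solvent and drug start together. Nor will a matched vehicle group, because wounds that are already improving leave the inhibitor less to do. I need an inactive vehicle above all.

1. I will begin without DMSO or PEG, using sulfobutylether-β-cyclodextrin or 2-hydroxypropyl-β-cyclodextrin.
2. My target concentration is dose divided by volume, so 20 mg/kg ÷ 5 mL/kg gives 4 mg/mL.
3. I will dissolve cyclodextrin at 10–20% w/v in sterile water, add dry compound and sonicate. After checking pH and tonicity, I will sterile-filter the clear solution and assay its concentration and stability.
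4. If it will not dissolve, I will try a carboxymethylcellulose or hydroxypropylmethylcellulose suspension, or sesame oil. None of these may go into a vein.
5. I will grow the reporter strain with each excipient, the complete vehicle and medium alone, holding nutrients equal. Slower growth counts as a warning, and I will record light output too.
6. I will pilot the vehicle against equal-volume saline in infected rats, with the real route, schedule and readouts. Healthy rats could only tell me about tolerability. Any shift must be small compared with the drug effect I hope to detect.
7. Both controls will stay in the main experiment. If I am forced back to DMSO or PEG, I will minimize cumulative exposure and enlarge the groups.

The animal evidence comes from frequently dosed, burned mice and covers only the combined solvents. My rats may respond differently, and the alternatives could have effects too, so the pilot decides.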